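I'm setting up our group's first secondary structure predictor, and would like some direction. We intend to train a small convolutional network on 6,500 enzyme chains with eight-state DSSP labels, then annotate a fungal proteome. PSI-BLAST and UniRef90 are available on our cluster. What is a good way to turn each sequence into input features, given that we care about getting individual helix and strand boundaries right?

You want fine detail about one thing, from a method designed to reach steadily further from it. Pooling close examples reveals what matters about them, but pooling remote ones tends to smear the places where they differ.

With each PSI-BLAST round, more distant enzymes get a say in the profile, including some whose helices and strands end elsewhere. This probably obscures your query's own pattern. Copying the common recipe, which keeps only round 3, could therefore cost accuracy across the proteome without producing any visible error.

Start with rounds 1 and 2 stacked. That combination can be a point or two more accurate than round 3 alone, and going further can widen the loss.

Search each complete sequence using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm` for output. Permit thousands of hits, and take 0.001 as a conventional inclusion threshold. Make sure that two profiles are written, duplicating the first if a search converges early. Give the network both 20-column blocks and the one-hot sequence. Keep the log-odds raw, because a sigmoid makes strong scores look alike and may do slightly worse.

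These advantages haven't held in every lab. Before annotating the fungus, use a subset to compare the stack with rounds 1, 2 and 3 alone, and raw with sigmoid scores, judging by validation accuracy over several seeds.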